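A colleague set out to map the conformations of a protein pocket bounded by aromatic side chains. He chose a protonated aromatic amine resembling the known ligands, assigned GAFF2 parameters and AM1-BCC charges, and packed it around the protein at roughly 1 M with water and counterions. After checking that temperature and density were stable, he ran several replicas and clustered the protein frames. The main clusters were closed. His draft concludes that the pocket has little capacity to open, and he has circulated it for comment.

Establish first whether the probes dispersed, and if they stacked, repeat the simulations with a repulsive dummy atom at each aromatic ring centre. Stable density does not demonstrate mixing, and neither does a net charge. At this concentration, counterions screen repulsion over about 3 Å, which probably helps aromatic cations associate. The pocket may therefore have seen far less free probe than intended.

The existing trajectories will serve for diagnosis. Calculate the radial distribution function between ring centres and track the sizes of probe clusters. Aggregation shows as an intense peak around 3.5–6 Å together with stacks that persist.

In that event, constrain an uncharged dummy to the ring centre and let pairs of dummies follow U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6]. Use ε = 0.0001 kcal/mol and Rmin = 12 Å, remembering that Amber parameter files want the half value, 6 Å. The penalty falls from roughly 53 kcal/mol at 4 Å to 0.4 at 6 Å. Remove the dummy's Lennard-Jones interactions with all remaining atom types, for instance through changeLJPair in ParmEd. Left at their defaults, they would repel both water and the pocket's own rings.

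Accept the new runs when the stacking peak has gone and the function plateaus close to one. A reasonable starting design is ten replicas of 20 ns, excluding the initial 10 ns of each for mixing. Add an independent series with pyrimidine or acetonitrile, since one probe may miss a conformation that another finds.

The analysis also needs to go beyond the main clusters, which are usually closed anyway. Group frames by cage side-chain RMSD, assess small clusters by volume, cross-cage distance and eye, and dock known ligands with a target RMSD under 2 Å.

Finally, the draft should acknowledge that this correction rests on short simulations of a single probe and force field, and that it can exclude states in which several probes share the pocket. If his probes already mix, he should leave it out.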